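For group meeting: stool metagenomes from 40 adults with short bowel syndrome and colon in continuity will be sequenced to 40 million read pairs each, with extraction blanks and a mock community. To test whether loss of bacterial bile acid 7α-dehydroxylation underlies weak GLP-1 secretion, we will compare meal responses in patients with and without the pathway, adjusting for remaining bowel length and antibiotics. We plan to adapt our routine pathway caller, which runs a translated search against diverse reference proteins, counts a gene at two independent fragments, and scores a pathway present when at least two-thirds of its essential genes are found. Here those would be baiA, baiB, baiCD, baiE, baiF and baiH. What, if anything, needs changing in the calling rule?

I need this rule to separate patients who can 7α-dehydroxylate from those who cannot. The blanks address contamination, and the mock checks recovery of its own members, but neither establishes specificity in short bowel stool.

Translated searching against diverse references catches divergent genes, but it also recruits relatives with other functions. BaiA is a short-chain dehydrogenase, BaiB a CoA ligase and BaiF a CoA transferase, while BaiCD and BaiH are related flavin oxidoreductases. All five belong to widespread families. E. coli alone has relatives of each, through HdhA, CaiC, CaiB and FadH, and Enterobacteriaceae often expand in short bowel syndrome. Requiring two fragments guards against stray hits, but an abundant homologue could supply two easily at 40 million pairs.

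The two-thirds threshold tolerates missed genes, but it also makes them interchangeable. Any four of those five would pass without baiE, which encodes the dehydratase that removes the hydroxyl group and is the most diagnostic of the six. They need not even come from one organism. I could therefore call the pathway present in precisely the patients who have lost it, blurring or reversing the GLP-1 comparison. Adjusting for bowel length and antibiotics would not repair that.

Would simply requiring baiE work? It is only about 500 bases long. A carrier with a 3.5 Mb genome contributing 0.1% of reads gives 40,000 pairs, with roughly six on baiE. At 0.01%, I expect about one or fewer, and host DNA would lower that further. Real carriers can be that rare, so a missing baiE alone cannot mean absence. The six genes together span roughly 8 kb and would still yield about nine fragments at that abundance, which is useful evidence if the assignments are specific.

I would change the rule before comparing patients. A fragment should count only if it matches a verified Bai protein better than decoys from the same family with other functions. A positive call should then require four of the six genes, with baiE mandatory, keeping the two-fragment minimum. Samples with specific bai evidence that fall short should be indeterminate and excluded from the primary comparison, and those with none should form the negative group, described as below detection at their microbial read depth.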